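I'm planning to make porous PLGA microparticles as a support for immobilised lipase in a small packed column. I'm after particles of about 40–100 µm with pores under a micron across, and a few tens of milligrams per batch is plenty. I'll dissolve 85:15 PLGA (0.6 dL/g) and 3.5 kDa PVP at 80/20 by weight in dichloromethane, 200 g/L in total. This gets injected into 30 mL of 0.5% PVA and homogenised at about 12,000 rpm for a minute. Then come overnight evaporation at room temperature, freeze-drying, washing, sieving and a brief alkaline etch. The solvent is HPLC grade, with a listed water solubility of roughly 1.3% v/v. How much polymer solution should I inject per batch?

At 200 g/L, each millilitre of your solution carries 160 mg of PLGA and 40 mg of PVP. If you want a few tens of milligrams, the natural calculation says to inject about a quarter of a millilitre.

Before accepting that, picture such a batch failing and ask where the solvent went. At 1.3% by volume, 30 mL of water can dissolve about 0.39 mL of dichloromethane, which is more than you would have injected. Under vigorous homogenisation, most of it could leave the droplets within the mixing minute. Would that actually spoil the batch? Drawing solvent into excess water is an ordinary way to harden PLGA spheres, and a sparingly soluble solvent normally leaves time for droplets to form first. The more relevant question is how far the PVP-rich pockets can grow before the polymer sets. A short interval should keep them small, and small pores are what you have asked for.

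Now picture the alternative, with a couple of millilitres saturating the water. The droplets would stay soft for much longer, in contact with a bath that readily dissolves your small PVP molecules. You would risk losing the porogen before it could leave lasting holes, or allowing the pockets to coarsen. The stated facts do not fix where either effect begins, but you have no need to take that risk for a few tens of milligrams.

I would inject about 0.3 mL of polymer solution. This stays under the 0.39 mL limit and supplies 48 mg of PLGA before sieving. I am reasonably confident in that choice for submicron pores, and less certain what fraction will fall between 40 and 100 µm. Confirm the pores by electron microscopy on the first batch after its brief etch.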